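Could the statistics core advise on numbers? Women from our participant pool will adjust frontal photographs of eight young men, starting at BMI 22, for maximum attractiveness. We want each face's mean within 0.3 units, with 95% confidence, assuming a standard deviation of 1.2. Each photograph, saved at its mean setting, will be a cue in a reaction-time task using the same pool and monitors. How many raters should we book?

Your interval will come from a single presentation method, and such intervals can flatter, much as an eye-movement classifier can look significant from one random start and fail from the next. Indeed, men's faces in two-view 3D are set about 1.4 BMI units heavier than frontal photographs.

That misleads only when the optimum is applied beyond the format that produced it. Your cues are the adjusted photographs themselves, so whatever women might choose in 3D cannot alter which image you need.

The ordinary calculation applies: (1.96 × 1.2/0.3)² is about 62. Book 65 women, have each adjust all eight photographs, and save the means.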